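A gene-regulation researcher would assume that a site missing from two antibody-based maps of a protein's DNA binding is unoccupied. Yet both maps can overlook occupied sites near transcription starts, possibly because other machinery there obstructs capture.

Likewise, a fluorescent reporter seems faithful when it overlaps antibody staining for the protein it should track. But if it retains a piece of that protein, the antibody can bind the reporter itself, guaranteeing overlap. Neither confirmation is really free to disagree.

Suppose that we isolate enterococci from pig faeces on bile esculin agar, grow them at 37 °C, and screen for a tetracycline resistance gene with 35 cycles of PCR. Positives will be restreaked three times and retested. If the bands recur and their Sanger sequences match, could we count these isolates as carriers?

These checks also hang on one step, so its errors will pass through them all. Retesting resembles the second map, while sequencing, like the antibody, examines what the first test produced. Endpoint PCR amplifies even stray template, which would inflate our count. In staphylococci, traces a thousand to millions of times below carrier levels can survive five single-colony passages, and we should suspect this in enterococci.

A repeatable, sequenced band therefore does not establish carriage. Run qPCR for the target and a single-copy chromosomal gene, alongside a verified carrier, a noncarrier and an extraction blank. Count isolates with roughly one or more copies per genome, and report those near a thousandth or below as trace signals.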